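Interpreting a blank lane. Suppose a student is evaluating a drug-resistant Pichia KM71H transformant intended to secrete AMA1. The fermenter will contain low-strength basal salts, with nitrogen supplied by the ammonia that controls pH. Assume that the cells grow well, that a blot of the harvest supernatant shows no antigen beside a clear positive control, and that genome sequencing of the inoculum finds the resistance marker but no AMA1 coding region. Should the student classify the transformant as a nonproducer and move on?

A blank harvest lane can mean either that a protein was never made or that it did not last. The second reading matters for strains that carry a working AMA1 cassette. When these rely on ammonia titration for nitrogen, secreted antigen can be lost entirely to a sudden onset of proteolysis. One then follows product and ammonium at intervals of a few hours and, on seeing a band disappear, tests ammonium chloride against suitable controls.

Here the sequencing settles the matter. A cell without the coding region cannot make AMA1, so there was never any antigen to degrade. Earlier samples would be equally blank, and no change to the medium could restore the product. Drug resistance shows only that the marker is present, and a transformant can acquire it without an intact expression cassette.

The ordinary reading is therefore correct. The student should record the clone as a nonproducer, verify the plasmid, and screen other colonies by PCR for the complete insert. The next fermenter run should go to a transformant confirmed to carry the gene.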